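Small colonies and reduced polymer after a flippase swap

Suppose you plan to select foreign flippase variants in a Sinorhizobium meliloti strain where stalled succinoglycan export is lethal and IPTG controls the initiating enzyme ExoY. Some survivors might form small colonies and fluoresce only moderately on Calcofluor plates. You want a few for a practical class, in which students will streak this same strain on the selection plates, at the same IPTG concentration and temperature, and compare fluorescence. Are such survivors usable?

Small, dimmer colonies are consistent with partial rescue. That becomes a concern when hits chosen with induced pathway entry must work under native control, a move that most pneumococcal Cps23BJ variants fail. Your class will use the very strain and conditions in which the hits are selected, so the standard suppressor checks are sufficient.

1. Purify each survivor on the selection medium.
2. Compare its fluorescence with producing and nonproducing controls. Discard isolates without polymer, which may have survived by shutting down the pathway.
3. Move each remaining allele into a fresh copy of the selection strain.
4. Plate with IPTG beside the native and unmutated foreign flippase controls, and confirm that growth and fluorescence follow the allele.

Reduced yield alone is no reason for rejection, and a range of brightness will suit the exercise. Freeze the confirmed strains, describe them in the handout as rescuing on these IPTG plates, and use them for the class.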